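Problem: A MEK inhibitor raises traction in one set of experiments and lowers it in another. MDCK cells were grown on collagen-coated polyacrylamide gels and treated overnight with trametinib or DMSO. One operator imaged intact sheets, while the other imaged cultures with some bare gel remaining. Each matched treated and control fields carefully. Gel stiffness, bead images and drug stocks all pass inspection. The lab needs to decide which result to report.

Likely cause: Control traction can depend steeply on confluence, dropping to nearly a third between about 80% coverage and closure. Inhibited cells may remain between those levels, making both results correct. This behavior is not established across lines or gels, so confirm it directly.

Remedy: Run DMSO and trametinib side by side at both coverages, using two or three gels per condition in at least three independent experiments. Vary seeding while holding culture and dosing times constant. Keep almost closed fields separate from closed ones.

Reconstruct all fields identically and take root mean square traction over cell-covered area. Average within gels, then experiments. Subtract ln(treated/control) at 80% from the same quantity at closure, and give a confidence interval across experiments. Do not merge coverages, because opposite effects can cancel.

Interpretation: Graph each group's absolute traction against coverage and cell density. If only controls decline, and treated values are precisely flat and above noise, report a missing confluence-associated drop. Higher traction in closed sheets does not by itself demonstrate increased contractility.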